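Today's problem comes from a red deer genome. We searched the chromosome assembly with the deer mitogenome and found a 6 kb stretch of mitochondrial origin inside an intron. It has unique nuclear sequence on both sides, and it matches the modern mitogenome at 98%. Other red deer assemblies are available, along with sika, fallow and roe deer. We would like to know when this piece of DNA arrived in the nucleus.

You will want to divide that 2% difference by a rate. First ask whether those bases are really the deer's nuclear bases. Mitochondrial reads are abundant, and assembly or polishing can apparently write them over a correctly placed insertion, or NUMT. A copy that is truly 90% identical can come out at 98% and look five times too young. The mechanism is inferred, and most loci are fine, so we test ours.

First, use the flanks to find the locus in independent assemblies of red deer and its relatives. Call it absent only where the flanks join directly.

Second, and this matters most, compare identities. Align every copy to one mitogenome, concatenated twice because it is circular. Orthologues should score almost alike, so distrust one standing several points above the others. Merely finding the insertion again tells you nothing about its interior.

Third, if they disagree, rebuild the sequence from raw long reads or amplicons anchored in the flanks. Without corroboration, report an unverified identity and a possibly much greater age.

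Fourth, bracket the event. Sharing puts it before a species split, and an empty site suggests it came afterwards. Use several genomes, since introgression and assembly errors can mislead.

Fifth, calculate, using alignments over 150 bp outside the control region. Below about 10 million years and above 80% identity, reconstruct the clade's ancestral mitogenome, of age T. Where ancestor and modern sequence differ, find the fraction f of sites at which the NUMT has the modern base. The age is (1 − f) × T. Overwriting corrupts this too. For older copies, divide the Kimura distance to mtDNA by Vmt + Vnuc. Mammalian Vnuc is about 2.2 × 10⁻⁹ per site per year. For Vmt, average that segment's distance divided by twice the divergence time over species pairs.

Finally, check against your bracket and the NUMT's position in a mitochondrial tree. Estimates often miss their brackets, so give a range.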